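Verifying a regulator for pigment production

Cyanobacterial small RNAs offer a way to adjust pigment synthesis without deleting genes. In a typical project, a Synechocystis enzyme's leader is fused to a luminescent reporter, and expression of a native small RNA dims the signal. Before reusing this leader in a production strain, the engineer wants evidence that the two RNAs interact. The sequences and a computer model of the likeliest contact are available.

Mutating the small RNA and repairing only the modeled contact can mislead. The mutated bases may also serve a second site, which stays mismatched to the mutant and available to the native RNA. Rescue may then fail, and native repression persist, despite a correct model. First locate every match to that segment across the leader and early coding region, counting weak and wobble-containing matches. Compensate the candidates individually and jointly. For each reporter, divide empty-vector luminescence by luminescence with each RNA. Withhold any verdict against pairing until the jointly repaired reporter has been tested.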